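The blood protein ANGPTL3 needs three chains together to inhibit a fat-processing enzyme. Serum appears to contain mostly single chains, and ordinary antibody assays count those too, exaggerating the active supply.

In gel shift assays, extra free DNA suggests that a small molecule has loosened a protein's grip. But the molecule may simply stop protein and DNA precipitating together, so the weakening is overstated. Each signal has two sources and gets one label.

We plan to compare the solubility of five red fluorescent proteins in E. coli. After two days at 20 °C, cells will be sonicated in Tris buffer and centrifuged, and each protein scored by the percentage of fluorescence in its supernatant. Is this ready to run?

This score also accepts more than one physical state, and such scores exaggerate the state they are named for.

| Case | Wanted | Also counted |
|---|---|---|
| Serum | Three-chain protein | Single chains |
| Gel | DNA freed by weaker binding | DNA spared precipitation |
| Lysate | Dissolved protein | Suspended aggregates |

Aggregated fluorescent proteins can stay bright, and sonication can carry them into the supernatant, probably by fragmenting them. A poor variant could pass.

Change the lysis first. Rock cells for 15 minutes in the mild detergent B-PER, 4 mL per gram, without sonication. Spin above 20,000 × g for 10 minutes. Score supernatant fluorescence over supernatant plus pellet, at equal volumes. Because laboratories' findings vary, lyse a few cultures both ways alongside soluble mEGFP, and suspect any variant that alone needs sonication to extract.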